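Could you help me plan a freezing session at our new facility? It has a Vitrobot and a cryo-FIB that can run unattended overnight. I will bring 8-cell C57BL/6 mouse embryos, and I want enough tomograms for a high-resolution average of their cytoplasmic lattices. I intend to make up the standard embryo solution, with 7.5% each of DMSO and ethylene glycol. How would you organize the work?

Plan around isolated blastomeres, with 2.33% of each cryoprotectant as your intended dose. CD-1 blastomeres about 35 µm across vitrify reliably at that level on a Leica EM GP2. They can be milled automatically, and they offer more lamellae per embryo and better contrast than whole embryos at 7.5%. Less cryoprotectant is a plausible cause of the contrast gain, although much of it may come from milling and imaging equipment.

I would expect similar benefits for you, but the dose is not established for your strain and freezer, so build a comparison into the first session.

1. Strip the zona and digest in 0.5% trypsin with 1 mM EDTA at 37°C for no more than 2 minutes.
2. Rinse in 4% BSA with 0.5 mM EDTA, then free the cells with a 50 µm pipette.
3. Give them 3 minutes in KSOM with 1.75% of each cryoprotectant and 3 minutes with 2.33%. The first bath alone is insufficient.
4. Divide the batch, freezing one portion at 2.33% and taking the other up to 7.5%.
5. Keep the cells apart on 200-mesh gold R2/2 grids, as clusters vitrify less readily. Aim to plunge within about 10 minutes of starting dissociation. The Leica blot is 6 seconds, which you may need to adjust.
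6. Mill several cells per dose identically. Image them on one microscope with settings, thickness and defocus matched.
7. Have a colleague score ice and ribosome contrast blind. Ice alone cannot reveal surplus cryoprotectant. This comparison tests whether dose visibly affects contrast, though it does not measure final resolution.
8. Reaggregate some unfrozen cells and compare blastocyst formation with undissociated, zona-free controls to check for handling damage.

If 2.33% leaves crystalline ice, try 3.5% each. If the doses look alike, keep one that vitrifies reliably and work on milling and imaging. If 2.33% is vitreous and consistently clearer, adopt it for your overnight runs.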